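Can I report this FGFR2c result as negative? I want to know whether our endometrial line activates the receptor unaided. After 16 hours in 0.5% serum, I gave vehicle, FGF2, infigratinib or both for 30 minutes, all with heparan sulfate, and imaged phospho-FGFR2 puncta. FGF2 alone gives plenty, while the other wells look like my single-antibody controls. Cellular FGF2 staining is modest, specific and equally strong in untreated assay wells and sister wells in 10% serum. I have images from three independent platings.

A hasty verdict of "false negative" would throw away a usable result. That worry applies when overnight starvation lowers the cells' own FGF2. Basal phosphorylation then fades while added ligand still works, and the loop has to be tested in 10% serum with starvation alongside. Your FGF2 staining is equally strong in both media, so that cause is absent. Keep the cleaner low-serum condition and analyze it as usual.

1. Apply the same spot size and intensity thresholds to all images within each plating, including the single-antibody controls.
2. Divide puncta by nuclei for each well. Treat the three platings as your replicates, since fields from one well are not independent.
3. Confirm that added FGF2 raises the count and that infigratinib blocks the rise. This shows that the assay detects FGFR activity and that the inhibitor works.
4. Subtract the inhibitor-only value from the vehicle value for each plating. This difference estimates basal phosphorylation that depends on FGFR activity. Report it with its uncertainty.
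5. Plot all four treatments beside the single-antibody background, and include the FGF2 staining from both media so that readers can see why the negative is credible.

If the counts match your visual impression, write that you detected no autocrine FGFR2c activation under these conditions, although FGF2 expression was preserved and the receptor responded to added ligand. There is no contradiction there, because cells can contain FGF2 without delivering enough to activate their receptors. With no basal signal to explain, you do not need neutralization or knockdown.

Evidence that starvation hides this loop is limited to one endometrial line. Findings from other labs are mixed, and some FGF loops in other cell types continue without serum. Repeat your ligand comparison whenever you change lines. For this one, go ahead and report the negative.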